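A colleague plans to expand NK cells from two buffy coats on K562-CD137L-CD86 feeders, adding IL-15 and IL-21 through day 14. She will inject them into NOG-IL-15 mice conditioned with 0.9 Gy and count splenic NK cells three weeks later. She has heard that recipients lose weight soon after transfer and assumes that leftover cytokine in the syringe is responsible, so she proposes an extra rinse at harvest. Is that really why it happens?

She should expect the weight loss. It appears 24–48 hours after transfer and usually passes, but it is worse in irradiated mice and drastic with some donors.

Its cause is less certain. The likeliest explanation is the activated state of the NK cells, because a period without cytokines lowers CD69 and IFN-γ while leaving CD16, NKp46 and NKG2D intact. Residual cytokine remains possible, as does feeder debris. A rinse alone therefore stakes the animals' welfare on carryover being the answer, while giving the cells no time to quieten.

She does not need to settle the mechanism to fix the plan. Washing followed by 2–4 days in cytokine-free medium prevents the loss and leaves human IFN-γ undetectable in plasma. Her three-week endpoint will not suffer, since rested cells persist at least as well.

She should judge tolerability on the scales, because CD69 is not an established predictor, weighing before injection and daily for at least three days under her approved humane endpoints. The plan should go ahead with both cultures washed on day 11 and rested until transfer on day 14.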